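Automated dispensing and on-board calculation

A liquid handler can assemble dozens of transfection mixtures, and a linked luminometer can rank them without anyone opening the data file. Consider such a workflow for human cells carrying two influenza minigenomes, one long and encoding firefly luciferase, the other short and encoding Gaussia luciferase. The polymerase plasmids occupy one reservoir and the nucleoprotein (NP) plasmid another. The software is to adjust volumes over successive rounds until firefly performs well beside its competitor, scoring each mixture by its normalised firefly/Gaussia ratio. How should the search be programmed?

An automated search favours whatever improves its score, and this score can improve as the assay gets dimmer. With WSN NP-segment untranslated regions in HEK 293T cells, additional polymerase without additional NP reduces raw expression, firefly most of all, yet brings the normalised ratio closer to balance. Automation does nothing to change this, and the risk should be allowed for with other cells or reporters too.

Link the two reservoirs so that PB1, PB2, PA and NP rise in proportion, which increases firefly output. Begin at 50 ng of each per well of a 96-well plate, with 50 ng of each reporter, and let the robot level total DNA with filler. Dispense single-reporter and paired-reporter wells in quadruplicate at every dose, and read them after 24 hours.

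Export all four raw signals for comparison with the starting mixture. The paired ratio divided by the single-reporter ratio remains a useful secondary column. Set the software to reject mixtures that fail to raise firefly counts in paired wells, and to rank the rest by those counts.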